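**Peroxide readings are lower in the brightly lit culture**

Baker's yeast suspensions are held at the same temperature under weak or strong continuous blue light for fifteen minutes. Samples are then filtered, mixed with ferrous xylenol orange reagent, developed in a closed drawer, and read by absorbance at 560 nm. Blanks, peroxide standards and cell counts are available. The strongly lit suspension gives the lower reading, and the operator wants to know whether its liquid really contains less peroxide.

**Interpretation.** Provided the usual assay checks pass, it does. Stronger light can give a misleadingly low signal when a fluorescent sensor such as HyPerRed sits in the beam and bleaches. That situation calls for division by an equally illuminated, peroxide-insensitive control. Here the reagent was added after illumination and developed in darkness, so the lamp could not have bleached it.

**Action.** Use the standard curve as usual.

1. Subtract the reagent blank from samples and standards prepared in the same medium.
2. Fit the linear range and calculate concentration = (blanked absorbance − intercept)/slope, multiplying by any dilution factor.
3. Check that cell densities and development times were comparable.
4. Confirm that catalase pretreatment removes the signal and that a known peroxide spike is recovered.
5. Repeat with independent cultures, and report the difference with its uncertainty.

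**Scope.** The result describes peroxide remaining outside the cells at sampling. It reflects both release and removal, so it does not establish how much was produced inside them.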